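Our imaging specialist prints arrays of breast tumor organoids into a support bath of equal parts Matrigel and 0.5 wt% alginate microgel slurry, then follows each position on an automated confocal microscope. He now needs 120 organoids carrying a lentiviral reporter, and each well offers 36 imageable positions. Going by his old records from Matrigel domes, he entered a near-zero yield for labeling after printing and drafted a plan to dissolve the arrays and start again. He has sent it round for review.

Labeling counts like those in his records arise when vector travels from the medium through set gel to reach cells, so they reflect the matrix as well as the vector. Pure Matrigel blocks nearly all delivery. His bath largely lifts that block, and borrowing the dome figure can understate yield more than tenfold. Textbook pore sizes for bulk alginate mislead too. Why access improves remains unsettled.

He should keep the arrays and try labeling them in place. The full procedure follows, with existing arrays entering at step 4.

1. Prepare 0.5 wt% alginate containing 0.1 wt% calcium carbonate. Add acetic acid dropwise at 1:500 and stir overnight at 1,000 rpm.
2. Blend for one minute, pass through a 100 µm strainer, and spin at 20,000g for 20 minutes. Neutralize and equilibrate with two overnight medium exchanges, then pellet again.
3. Combine packed slurry 1:1 with Matrigel at 4 °C. Print at one depth near the surface, because deep organoids grow poorly, and set for 5–10 minutes at 37 °C. Avoid extra alginate, since stronger microgels stiffen the bath and more slurry slows its stress relaxation.
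4. Add vector to the overlying medium. Pilot the dose and exposure time beside pure Matrigel, suspension-transduced and vector-free controls.
5. A few days later, score positive organoids and the share of labeled cells in each, across depths. If only suspension labeling works, check dose, depth and microgel preparation.
6. Divide the organoids needed by the product of imageable organoids per well and positive fraction. Starting from 0.8–0.9, he gets 120 / (36 × 0.8), about 4.2, so he should reserve five wells.

Support for that starting fraction comes from just one organoid type and reporter, so his pilot value should replace it. Should he need uniform labeling, he must transduce in suspension and select before printing.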